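A microbiologist would naturally assume that the strain giving most colonies from a washed root is the best colonizer. Yet clumping Bacillus strains build thick films that rinsing tears away, so they are underrated beside dispersed strains. Handling can reorder a comparison when it removes a particular portion more readily from one group.

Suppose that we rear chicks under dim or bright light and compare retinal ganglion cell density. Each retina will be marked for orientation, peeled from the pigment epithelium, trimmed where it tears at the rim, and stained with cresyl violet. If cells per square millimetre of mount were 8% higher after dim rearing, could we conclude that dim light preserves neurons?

We could not yet. Trimming corresponds to rinsing, and the rim to the detachable film. The direction differs, however: the chick's peripheral retina is relatively poor in ganglion cells, so removing it raises the average. If dim-reared retinas tear more, damage could pass for protection. Whether they do must be checked.

Mounts with different amounts of periphery give biased densities, and their total counts fall short too. Close the relief cuts digitally, register the outlines by optic nerve head and orientation, and recalculate each bird's density in the territory that all retain. Examine mount areas and margins as well, since lighting can alter eye growth. An excess caused by trimming should fade in that shared territory.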